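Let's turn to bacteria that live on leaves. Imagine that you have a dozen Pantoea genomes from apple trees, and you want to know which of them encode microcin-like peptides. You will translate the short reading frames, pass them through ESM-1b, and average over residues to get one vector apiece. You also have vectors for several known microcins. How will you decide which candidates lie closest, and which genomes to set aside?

Most people would reach for cosine distance. Yet in E. coli genomes, it can miss a real microcin whichever other one is the query. Manhattan distance, the sum of absolute coordinate differences, and Euclidean, the straight-line distance, do better there on unnormalized vectors. Labs report differing results, and Pantoea is unproven ground. So rank known family members against a whole Pantoea genome with all three, excluding self-matches. If everything fails, examine the pipeline and set no genome aside. If cosine alone misses the top five, drop it. If it does equally well, keep it.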